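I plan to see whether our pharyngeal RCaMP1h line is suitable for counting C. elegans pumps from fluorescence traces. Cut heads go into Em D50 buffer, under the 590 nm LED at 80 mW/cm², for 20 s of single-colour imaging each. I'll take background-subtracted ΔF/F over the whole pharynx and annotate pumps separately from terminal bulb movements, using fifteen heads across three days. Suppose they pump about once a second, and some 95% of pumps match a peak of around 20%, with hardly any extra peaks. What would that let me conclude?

My first thought is that the pharynx moves whenever it pumps, and a single colour can't separate calcium from changes in shape or focus. Could movement make these peaks? Contraction mostly redistributes the indicator within a region covering the whole pharynx, so much of the local brightening and dimming should cancel. To get 20% from motion alone, I'd need a substantial shift in focus or a sizeable part of the organ crossing the boundary with each pump. That seems unlikely with a generous outline around a cut head, whereas a calcium transient of that size is quite plausible. Besides, the aim is counting, and a motion contribution locked to each pump would still mark the right event. Unrelated movement would hurt by adding peaks, and there are hardly any.

Next I wonder whether the indicator is fast enough. RCaMP1h decays over roughly hundreds of milliseconds, so at one pump per second the peaks should remain distinct even if they don't quite return to baseline. The 95% match bears that out. At the four or five pumps per second of an intact feeding worm, they could merge, so I wouldn't extend the result that far without checking. Closely spaced pumps might also account for some of the missing 5%.

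I would conclude that the line is suitable for counting pumps in cut heads at about 1 Hz, over 20-second recordings under these conditions. It detects about 95% of the pumps seen in terminal bulb movements, with very few false positives, so I'd expect an undercount of about one pump per recording. The peaks are probably mostly calcium, and I'd only need a calcium-insensitive reference fluorophore if I later wanted to interpret their amplitude quantitatively.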